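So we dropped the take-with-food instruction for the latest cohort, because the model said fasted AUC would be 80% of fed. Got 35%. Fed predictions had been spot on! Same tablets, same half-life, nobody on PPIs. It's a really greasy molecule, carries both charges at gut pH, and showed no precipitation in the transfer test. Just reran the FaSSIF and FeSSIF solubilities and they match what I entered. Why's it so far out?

Most likely the model overestimates how much dissolves in the fasted gut. If fed absorption is nearly complete or permeability-limited, a good fed fit would hide that. I'd suspect these, in order:

1. FaSSIF flatters your compound. A greasy zwitterion can depend almost entirely on bile micelles, and real fasted fluid contains fatty acids that may roughly halve its solubility. FaSSIF has none, so repeating the measurement wouldn't reveal that. To check whether yours behaves this way, test both media with and without oleic acid and cholesterol (0.53 and 0.027 mg/mL fasted, 6.5 and 0.72 mg/mL fed). Record final pH, which can reverse the fed shift. Fit partition coefficients separately for the standard and supplemented pairs, and check each against your fasted AUC. Also test with reduced lecithin and bile salt, and ideally in fasted human aspirates.
2. The tablets dissolve too slowly. A transfer test starting from solution misses this, and drug that never dissolves cannot precipitate. Run whole tablets through a short gastric stage into FaSSIF and fit that profile.
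3. The model treats micelle-bound drug as freely absorbable. Measure flux across cells in both media at matched pH, below saturation, and correct for free fraction and micellar diffusion if more micelles reduce it.

Today, lower only the fasted solubility until AUC matches. If Cmax and Tmax also fall into line at a plausible value, the first explanation gains weight. If no sensible inputs fit, consider whether lymphatic uptake is supporting fed exposure.

Take this to the medical monitor now and propose restoring dosing with food. Don't escalate on this cohort's tolerability or raise the dose to compensate, since a meal could nearly triple exposure. Dosing without food will probably need an amorphous dispersion or lipid formulation.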